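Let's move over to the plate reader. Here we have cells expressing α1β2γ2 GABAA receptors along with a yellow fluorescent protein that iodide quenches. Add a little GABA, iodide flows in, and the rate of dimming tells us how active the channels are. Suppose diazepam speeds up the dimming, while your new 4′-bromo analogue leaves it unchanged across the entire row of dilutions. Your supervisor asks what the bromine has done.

Answer "it destroyed the activity," and you may be dismissing a molecule with two activities. Enhancement at the benzodiazepine site and inhibition elsewhere can balance out.

So repeat the whole row, roughly 1 to 3000 nanomolar, in 3 micromolar flumazenil to block the enhancement. Compare it with time-matched wells containing GABA plus flumazenil. Does quenching become progressively slower than that baseline? Then you have uncovered inhibition. The evidence for this balancing act is still narrow, so check by recording currents from receptors lacking the site, where your analogue should inhibit by itself.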